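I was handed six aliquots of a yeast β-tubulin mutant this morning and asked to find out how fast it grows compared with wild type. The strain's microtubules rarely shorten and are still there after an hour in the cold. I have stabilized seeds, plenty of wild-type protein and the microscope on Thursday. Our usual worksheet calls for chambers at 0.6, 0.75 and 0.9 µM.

That phenotype suggests a tubulin eager to assemble. If I copy the worksheet, I could spend every aliquot making polymer in solution, with nothing to measure on the seeds.

I'll confirm the wild-type range, then take pure mutant through 0.9, 0.6, 0.3, 0.2 and 0.1 µM. The low end matters most, because the mutant might behave only where wild type does nothing. Wherever it works, I'll collect several concentrations and fit speed as v = kC − b. Without overlapping ranges, I can still compare the slopes as apparent on-rates. I won't pick loadings from b/k, which is a long extrapolation.

I should reserve protein in case every dilution fails. Then I'd mix it 1:1 with wild type at the worksheet totals, alongside pure wild type at those totals. I'd also need 0.45 µM wild type alone to show no growth before crediting the mutant. Precedent for this is slim, so I'd repeat it independently and label the rates as blend rates.

Bare seeds wouldn't prove the protein dead. I'd pellet a warmed reaction to look for polymer or aggregates.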